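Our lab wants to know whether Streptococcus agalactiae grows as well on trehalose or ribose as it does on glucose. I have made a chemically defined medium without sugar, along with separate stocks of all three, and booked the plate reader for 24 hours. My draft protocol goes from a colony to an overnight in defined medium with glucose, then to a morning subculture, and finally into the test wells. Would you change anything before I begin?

Move both the overnight and the morning subculture into Todd Hewitt broth. Even one night in defined medium may enrich cells with mutations in *fabT*, the gene for the repressor of fatty acid synthesis, and within three they can make up a fifth of the population or more. Your draft could allow ten generations of selection before the first reading.

Start from at least three separate colonies. When the subcultures reach about OD600 0.4, set aside pellets, rinse the other cells twice in your sugar-free base, and seed at 0.05, including wells with no sugar. Allow a doubling or two for adjustment, measure the straight portion of log OD, and record lag separately.

Afterward, sequence *fabT* from those pellets and from the bulk cells on each sugar. Mixed peaks suggest mutants, but clean reads can miss any variant below about 15–20%. If a ribose well takes off late, regrow it in Todd Hewitt and retest it. A lasting advantage points to mutation.

The evidence involves just one strain background in one glucose recipe, so your own traces are important.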